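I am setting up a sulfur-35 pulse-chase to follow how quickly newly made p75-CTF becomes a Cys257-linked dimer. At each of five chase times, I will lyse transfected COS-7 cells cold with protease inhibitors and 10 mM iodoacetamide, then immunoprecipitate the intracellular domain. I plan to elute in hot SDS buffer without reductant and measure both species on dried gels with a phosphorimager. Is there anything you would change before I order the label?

Elute in SDS buffer containing 1% β-mercaptoethanol, about 140 mM. A phosphorimager depends on clean electrophoresis just as a Western does. Reductant-free p75-CTF can spread into a smear, probably from aggregation, leaving too few counts in the monomer band even when thiols were blocked. Dimerization would then look further along than it is. A 1% dose clears the smear yet spares the transmembrane disulfide, whereas ordinary 5% buffer or equimolar DTT risks erasing it.

That concentration reflects one laboratory's blotting experience, so try it on your eluates first. Divide one immunoprecipitate among 0%, 1% and 5%, with unused lanes between them. Aim for a defined 25–30 kDa monomer and a surviving 50 kDa dimer. Decrease the dose if the dimer goes, or increase it slightly for lingering smear. Establish the dimer's identity by full reduction and a C257A construct.

Then elute every chase point with identical heating and time in buffer. Read the ratios as relative changes over the chase, and report the exact buffer composition.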